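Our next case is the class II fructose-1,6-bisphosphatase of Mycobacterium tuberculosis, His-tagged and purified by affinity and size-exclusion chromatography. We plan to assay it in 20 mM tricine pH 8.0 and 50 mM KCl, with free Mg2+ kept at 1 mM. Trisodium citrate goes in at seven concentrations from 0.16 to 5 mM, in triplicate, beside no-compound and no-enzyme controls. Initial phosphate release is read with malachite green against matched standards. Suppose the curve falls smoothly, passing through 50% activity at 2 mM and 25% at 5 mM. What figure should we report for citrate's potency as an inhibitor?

Let's ask what a citrate well contains that the control doesn't. Could its pH differ? We are adding the trisodium salt, whose highest pKa is at most about 6.4, to 20 mM tricine close to its own pKa. At pH 8 citrate takes up almost no protons, so any shift will be far too small to halve the rate.

Next we have magnesium. Chelation could easily mimic inhibition of this metal-dependent enzyme, but we are holding free Mg2+ at 1 mM, which removes that explanation. It does mean that most of our citrate, roughly three quarters or more, is complexed, so the curve can't tell us whether free citrate or magnesium citrate is the inhibitor. The accompanying salt is modest: at the midpoint we add 6 mM sodium to 50 mM KCl, which is unlikely to cost half the activity.

Finally, citrate can bind molybdate and weaken malachite green colour. A no-enzyme blank wouldn't correct that, because it changes the calibration slope. Our standards do correct it, since they are matched to the citrate and magnesium in each reaction.

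So we report an apparent IC50 of about 2 mM total citrate, at 1 mM free Mg2+, pH 8.0 and the substrate concentration used. The 25% activity at 5 mM gives a Hill slope of roughly 1.2, consistent with ordinary, weak inhibition. We would need to vary substrate before quoting a Ki.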